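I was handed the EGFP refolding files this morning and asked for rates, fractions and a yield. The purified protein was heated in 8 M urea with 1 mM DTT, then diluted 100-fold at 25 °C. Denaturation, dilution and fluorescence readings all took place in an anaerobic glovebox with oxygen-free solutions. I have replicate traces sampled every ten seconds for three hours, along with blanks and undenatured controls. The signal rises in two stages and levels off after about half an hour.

The oxygen-free conditions decide how I should read these curves. In aerated buffer, I would allow for immature molecules that refold and then oxidize their chromophores, adding a slow rise that is easily counted as folding. That oxidation needs molecular oxygen, so any immature protein here stays dark. Chromophores that matured before purification survive unfolding and need no oxygen to shine again. I can therefore treat the recovery as folding, with no reason to request a dithionite run or set aside a maturation amplitude.

First, I will subtract the blanks and use the undenatured controls to correct for bleaching. I will count time from the moment of dilution, so that the delay before the first reading does not distort the fast amplitude.

Second, I will fit each replicate to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)]. Rates of 1.5 and 0.15 min⁻¹ are sensible starting guesses, and I will let both vary.

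Third, I will inspect the residuals and confirm that two terms describe the data better than one. I will keep the model that simple unless there is a reproducible misfit.

Fourth, I will calculate the fractions as A1/(A1 + A2) and A2/(A1 + A2), which together cover the whole recovery. I will describe them as the routes with correct and incorrect proline isomers, noting that this is the conventional assignment and that these traces alone do not prove it.

Finally, I will divide the plateau by the signal from undenatured protein at the same concentration. Since no new chromophores can form during the run, that ratio gives the refolding yield of the originally fluorescent protein directly. I will send back the rates, fractions and yield with their spread across replicates and a description of the conditions.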